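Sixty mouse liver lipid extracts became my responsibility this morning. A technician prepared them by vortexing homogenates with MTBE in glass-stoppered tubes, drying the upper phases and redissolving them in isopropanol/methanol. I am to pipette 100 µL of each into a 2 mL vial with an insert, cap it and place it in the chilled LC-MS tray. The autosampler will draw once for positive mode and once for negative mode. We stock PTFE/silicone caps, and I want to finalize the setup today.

The detail that matters is that all the vortexing with MTBE took place in glass-stoppered tubes, before any septum was involved. My vials only have to stand upright and supply two injections.

I would worry about these caps if a needle pierced them repeatedly and the vials were then vortexed with MTBE. In that situation the PTFE facing breaks, solvent washes the silicone backing, and strong polysiloxane peaks appear. That job calls for plain PTFE discs and a conical side-port needle to avoid coring them.

Here the needle does go through twice, but the liquid stays down in the insert, well away from the punctures. Nothing washes the exposed silicone. Resealing is also useful to me, since it limits evaporation from a small volume between the positive and negative runs. Changing to plain discs would give that up for no clear benefit.

I will use the PTFE/silicone caps we have and the autosampler's normal needle. I will include the usual blanks and pooled quality controls, randomize the injection order and start the sequence.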